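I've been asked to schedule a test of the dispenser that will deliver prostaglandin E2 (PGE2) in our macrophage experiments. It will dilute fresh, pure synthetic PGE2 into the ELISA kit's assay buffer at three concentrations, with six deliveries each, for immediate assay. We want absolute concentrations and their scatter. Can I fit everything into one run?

Degradation in storage would be the usual concern, but nothing will be stored. I do pause at taking an absolute amount from a signal that other substances could share, since they would inflate it. Weighing dividing cells can overstate biosynthesis in that way, possibly because swelling brings in ions. And in activated macrophage medium, PGE2 ELISAs can read above mass spectrometry, probably by picking up other cyclooxygenase products, though results are mixed and need checking in such samples.

That requires something to have made the other lipids. My tubes will contain only PGE2 and buffer, just like the standards, so the kit will do.

Eighteen deliveries in duplicate take 36 wells, leaving ample room for standards and blanks on one plate. I'll book one run, read concentrations directly from the curve, and report the mean and scatter at each setting.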